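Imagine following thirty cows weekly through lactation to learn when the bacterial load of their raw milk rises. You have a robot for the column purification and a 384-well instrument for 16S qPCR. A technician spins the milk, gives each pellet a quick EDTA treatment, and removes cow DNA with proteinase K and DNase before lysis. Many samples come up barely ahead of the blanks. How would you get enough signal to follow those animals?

Go back to the very first tube, long before the robot sees it. When you spin plain milk, casein comes down with the bacteria as a clot. You might reason that EDTA binds the calcium holding casein together, so enough of it should work at any stage. Yet a quick treatment of the packed pellet gives less signal than treating the liquid milk.

So write this down. To 45 mL of milk, add 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL of TE. Mix, and only then spin for 20 minutes at 13,000 × g and 4 °C. Carry that unclotted pellet forward.

What do you gain? With host depletion, expect Ct to fall by roughly one and a half to two cycles. At one doubling per cycle, that is three to four times the signal.

The evidence is modest, and we do not know whether recovery, amplification or both improve. Split one milk into replicates, compare the orders, and dilute the templates to look for inhibition. Never switch midway through lactation, because you could manufacture the very rise you are seeking.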